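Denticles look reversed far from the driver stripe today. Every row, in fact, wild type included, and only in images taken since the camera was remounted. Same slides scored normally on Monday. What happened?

The camera was almost certainly remounted about 180 degrees from its old position, or the images are now being mirrored by a flip setting or a different port. Wild type has reversed too, and the same slides were normal on Monday, so this isn't a polarity phenotype.

The quickest check is to open one of today's wild-type images and find anterior from the head skeleton or posterior spiracles. The denticles should point normally relative to the animal. Then image something asymmetric, such as the numerals on a stage micrometer, and compare it with an old image, or retake one of Monday's fields with the slide placed the same way.

- If the image is turned upside down but not mirrored, loosen the camera and rotate it back. Move the stage along one axis and adjust until a speck tracks parallel to the edge of the frame.
- If it is mirrored, check the horizontal and vertical flip settings, which may have reset when the camera was reconnected. Rotating the camera won't fix a reflection.
- If it is mirrored and the settings are unchanged, check whether the port or adapter is different. Restore the original arrangement or apply a flip in the acquisition software.

The images you've already taken are still usable. Keep the raw files, apply the same correction to copies of everything acquired since the remount, and redo any scoring from those images. Recheck which side of the driver stripe you called anterior, as that may have swapped too. If the adapter changed, recalibrate the pixel size while the micrometer is out.

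In future, take a low-magnification view showing the head or tail with each set of close-ups, so that orientation can always be recovered from the specimen.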